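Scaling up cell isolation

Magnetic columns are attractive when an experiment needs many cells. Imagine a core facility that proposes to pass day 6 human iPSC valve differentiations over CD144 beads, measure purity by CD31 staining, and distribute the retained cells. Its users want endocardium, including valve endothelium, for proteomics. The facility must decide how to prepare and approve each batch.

A column selects only for the antigen on its beads. In the Cai valve protocol, all CD144+ cells carry CD31, so excellent CD31 purity says nothing about subtype. That same pool can be divided by live fluorescence sorting into LEPR+ CLDN5− and CLDN5+ cells. In the human fetal heart, LEPR transcripts favor endocardium, including the valve surface, and CLDN5 transcripts mark vessels. Switching to NPR3 beads would risk losing valve cells, which have no detectable NPR3 RNA in that tissue.

The place to start is a fluorescence sort after the column, piloted because the split is known from sorting without beads. Stain unfixed cells for CD144, LEPR and CLDN5, verify the CLDN5 stain on unfixed vascular cells known to express it, and draw boundaries from fluorescence-minus-one controls. Collect live CD144+ LEPR+ CLDN5− cells, retaining CLDN5+ cells and some column product.

Assay all three for endocardial ADGRG6, ART4 and TMEM108 and vascular PDGFB, A2M and PREX2, adding valve genes for any valve claim. Release a batch as endocardial-enriched only when it is more endocardial and less vascular than both retained samples.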